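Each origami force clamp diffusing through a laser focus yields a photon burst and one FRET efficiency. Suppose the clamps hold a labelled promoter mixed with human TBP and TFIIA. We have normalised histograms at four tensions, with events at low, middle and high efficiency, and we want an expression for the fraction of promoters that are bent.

Let f be that fraction, and let a share m of bursts be background requiring both protein and origami. With unit-area Gaussians for unbent, bent and middle events,

H = (1 − m)[(1 − f)U + fB] + mM.

Counting everything beyond U gives f + m(1 − f), an overestimate. Protein-free clamps cannot reveal m, so measure the same DNA with protein but without origami. If M vanishes there, yet persists on clamps across forces (including zero), sequences and proteins, fix m from well-resolved histograms. The factor 1 − m then cancels, leaving f = A_bent/(A_bent + A_unbent).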